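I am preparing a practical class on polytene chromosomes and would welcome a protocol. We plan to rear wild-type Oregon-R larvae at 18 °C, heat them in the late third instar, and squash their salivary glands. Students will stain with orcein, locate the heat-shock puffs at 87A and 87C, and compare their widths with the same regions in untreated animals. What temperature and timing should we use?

Use the ordinary 37 °C shock. There is a salivary gland experiment in which that temperature causes trouble: when hsp70-CycE is used to push late third instar SuUR nuclei into S phase together, 37 °C scatters their entry, and 35 °C synchronizes them better. Your larvae are wild type, however, and you are inducing no S phase. The heat-shock response is itself what the class will measure, so you want a strong one.

1. Pick large wandering larvae and place them in tubes with moist paper.
2. Stand the tubes in a 37 °C water bath for 20–30 minutes, with the larvae below the waterline.
3. Keep a matching group at the rearing temperature.
4. Dissect and fix promptly, because the puffs regress during recovery.
5. Stain, squash, and measure each puff relative to a nearby band that does not puff.

Stagger the tubes so that no student's larvae sit waiting on the bench. Set the bath to 37 °C and have each pair dissect as soon as their tube comes out.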